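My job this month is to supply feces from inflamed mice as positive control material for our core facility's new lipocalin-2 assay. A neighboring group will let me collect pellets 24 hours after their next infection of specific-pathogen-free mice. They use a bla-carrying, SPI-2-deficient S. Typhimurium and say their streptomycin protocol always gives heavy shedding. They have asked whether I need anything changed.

Lipocalin-2 rises when the mucosa inflames, and heavy shedding doesn't ensure that. Despite intact SPI-1, this mutant may barely inflame streptomycin-treated mice by day one, leaving my positive controls negative. Ampicillin leaves a different microbiota and can raise levels roughly 100-fold.

Once resistance is confirmed, I'll request one gavage of 20 mg ampicillin sodium salt in 50 µL sterile water instead, 24 hours before infection. Evidence across colonies is thin, so I'll pilot it, looking for low baselines, day-one values well above 200 ng/g, and matching cecal histology.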